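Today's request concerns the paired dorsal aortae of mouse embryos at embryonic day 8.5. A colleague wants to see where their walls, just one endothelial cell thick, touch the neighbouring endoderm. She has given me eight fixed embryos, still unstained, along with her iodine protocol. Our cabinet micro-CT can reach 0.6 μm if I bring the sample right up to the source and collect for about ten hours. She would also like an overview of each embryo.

My first instinct is to clamp the sample well, wait an hour, and let the software remove any drift. But the embryo will be absorbing radiant heat for all ten hours, however long I wait beforehand. A warmed vessel wall may lose contrast or fold, and if it folds against the endoderm I could report a contact that never existed. Shifting projections back into register would not unfold it.

So the essential addition is reflective Mylar around the holder. It sends much of that radiation back and is nearly transparent to the beam.

Since spacing matters to her, I'll start at the confocal and record the vessels before they meet iodine. Preparation can shrink them, perhaps osmotically, and CT volumes will probably read low. After staining, each embryo goes into a roughly 4 mm plastic straw of barely melted cocoa butter, which hardens without crushing it and seals in moisture.

Next come a few close turns of Mylar over the specimen, with the tape above and below the field. Space is tight, so I'll watch one whole revolution for clearance. I'll let the mount settle, take a projection, and repeat it at that angle several minutes later. If things keep shifting, I'll try extra turns or a wider gap to the source.

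I'll use 0.6 μm for the aortae and about 1.5 μm for the overview. Should I expect fat crystals to clutter the images? No, cocoa butter appears even at these settings, probably because its attenuation hardly varies. Plain intensity segmentation comes first, with cleanup only for flaws that really show up.

Afterwards I'll inspect the walls for sharpness and continuity, compare lumen shapes with the confocal record, and identify the layers by histology.

The gain from wrapping isn't well established. One embryo can serve as my check, shielded on its first run and bare on its second, because heating may alter it permanently.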